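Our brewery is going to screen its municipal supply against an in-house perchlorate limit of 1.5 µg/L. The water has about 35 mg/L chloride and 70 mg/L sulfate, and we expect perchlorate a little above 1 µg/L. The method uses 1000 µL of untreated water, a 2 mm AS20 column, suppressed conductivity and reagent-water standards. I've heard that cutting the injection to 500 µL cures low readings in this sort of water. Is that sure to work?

No. It reduces the loss, but may not reduce it enough, and labs see different results, so derive a check from your own peaks.

A standard of concentration S gives area A = kS, where k is the calibration slope. Supply water at concentration C gives U = RkC, where R is the fraction recovered in that matrix. Ordinary calibration therefore reports RC, and repeating the injection never reveals R.

Adding S to the water gives an area P of about Rk(C + S). Subtraction removes the unknown concentration, leaving

Recovery (%) = 100 × (P − U) / A.

R changes with concentration, so set S at your limit of 1.5 µg/L. Near 1 µg/L, expect R around 0.55–0.70 at 1000 µL and about 0.85 at 500 µL, right at the edge of acceptability.

Measure U, P and A in triplicate at 1000 µL, and keep that volume if recovery is 85–115%. Otherwise, repeat at 500 µL, which quantifies to about 1.5 µg/L. If recovery remains poor, clean the water with a barium/silver/hydrogen cartridge and recheck. Judge the supply using the version that passes.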